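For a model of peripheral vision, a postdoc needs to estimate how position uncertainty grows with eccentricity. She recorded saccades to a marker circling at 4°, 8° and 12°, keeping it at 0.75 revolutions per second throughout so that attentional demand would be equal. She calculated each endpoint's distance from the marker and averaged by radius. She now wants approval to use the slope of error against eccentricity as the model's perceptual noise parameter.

Matching revolution rates is the customary way to equate tracking difficulty, but it does not equate saccade accuracy. Her markers travel at about 19, 38 and 57°/s. Expected undershoot grows from around 15% of the radius on the inner circle to around 30% on the outer. This loss seems to involve saccade programming, so her slope would credit perception with error it may not have.

The repair starts with a floor on gain, the saccade's amplitude relative to the radius. For a floor g, allow at most −100 ln[(g − 0.39)/0.56] degrees per second. With 0.85, that is about 20°/s, and division by 2πR yields 0.8, 0.4 and 0.26 rev/s. Only her innermost condition qualifies. To preserve a common rate, she should rerun everything at 0.26 or less.

Support for linear-speed scaling is modest, so she should first verify gain at each radius, including stationary trials and keeping short saccades. She should then model amplitude and direction separately, since directional lag also inflates distance from the marker.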